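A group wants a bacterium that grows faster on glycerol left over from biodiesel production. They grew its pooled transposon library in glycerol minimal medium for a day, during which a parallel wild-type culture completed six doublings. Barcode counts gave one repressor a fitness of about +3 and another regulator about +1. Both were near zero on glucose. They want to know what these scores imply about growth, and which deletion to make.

A mutant that starts with N cells and doubles g times ends with N × 2^g cells. The log2 change in its share of the pool is therefore g minus the log2 expansion of the whole pool. Setting the typical gene to zero cancels that shared term, leaving:

fitness ≈ g(mutant) − g(typical).

A score thus counts extra doublings, and its meaning depends on the baseline. If the parent cannot use the substrate, g(typical) is near zero, and a very slow mutant can accumulate a huge score during the long wait for turbidity. Its pathway may remain partly shut by another repressor. That is when a supported weaker hit should be deleted both alone and with the leader from the outset.

Here the wild type completed six doublings in a day. Taking that as the approximate baseline gives:

g(mutant) ≈ 6 + 3 = 9.

The leading mutant outgrew competitors whose pathway already works, so the ordinary reading holds. Delete that repressor alone, in frame, and confirm its lag, rate, and final density against the wild type in replicated glycerol cultures.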